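Spinning a detergent extract of mitochondria is meant to collect aggregated protein. Yet the pellet also holds easily dispersed material, possibly loose assemblies or membrane remnants, so counting everything can exaggerate a membrane protein's aggregation.

Similarly, feeding maize leaves labelled carbon dioxide is meant to reveal how much of their malate serves photosynthesis. The final labelled share can run high, probably because other malate pools label slowly. Both totals have more contributors than their names admit.

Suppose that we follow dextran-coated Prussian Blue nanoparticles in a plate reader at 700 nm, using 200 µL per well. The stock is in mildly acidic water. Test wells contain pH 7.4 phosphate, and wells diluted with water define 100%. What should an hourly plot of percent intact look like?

A whole difference is again being credited to one process, which will look too large if another contributes.

| Total | Credited to | Possible extra |
|---|---|---|
| Pellet | Resistant aggregates | Dispersible material |
| Labelled malate | Photosynthesis | Slower pools |
| Absorbance lost | Decomposition | Response to pH |

Suspect a misleadingly low first point, followed by a gentler decline. With albumin-coated particles, transfer to pH 7.4 reversibly blue-shifts the band and lowers it about 20% within seconds, without decomposition. The size for dextran needs measuring.

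Use each buffer well's own blank-corrected reading, within a minute of mixing, as 100%. Fill only a few wells at once, and read repeatedly for several minutes to see whether decline is slow. Return a fresh aliquot to the stock's pH, correcting for volume: a reversible shift should disappear.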